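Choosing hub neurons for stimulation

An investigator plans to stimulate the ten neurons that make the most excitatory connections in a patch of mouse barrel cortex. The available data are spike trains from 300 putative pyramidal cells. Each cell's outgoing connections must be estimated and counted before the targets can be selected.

The customary approach thresholds lagged mutual information or transfer entropy and counts edges, but both measures also reward anticorrelated, mostly unconnected pairs. An apparent hub may merely fire while others fall silent.

Before counting, divide the top scores by lagged correlation sign and discard negative pairs. Where these abound, this can multiply the edges found at a given precision, exceeding the benefit of background correction.

True synapses can appear negative at an unsuitable lag. When timing is precise and delays differ, first scan with approximately 1 ms bins and use each cross-correlation peak's sign. This combination still requires validation by simulation.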